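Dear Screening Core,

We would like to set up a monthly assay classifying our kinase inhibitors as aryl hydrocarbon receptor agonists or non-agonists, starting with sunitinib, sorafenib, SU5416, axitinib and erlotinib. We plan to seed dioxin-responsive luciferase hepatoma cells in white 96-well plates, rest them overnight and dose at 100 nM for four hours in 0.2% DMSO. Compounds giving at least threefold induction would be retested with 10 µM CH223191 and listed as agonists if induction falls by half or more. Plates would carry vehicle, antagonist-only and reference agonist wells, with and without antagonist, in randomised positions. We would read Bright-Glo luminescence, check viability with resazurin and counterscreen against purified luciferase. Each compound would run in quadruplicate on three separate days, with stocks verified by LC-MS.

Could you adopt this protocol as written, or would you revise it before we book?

Consider a month in which every plate passes its checks, yet a real agonist lands on the non-agonist list. We should trace where that compound could have slipped through.

Direct effects on luciferase are covered by the counterscreen, and compound identity by LC-MS. Four hours is generally long enough for reporter induction, while limiting toxicity and metabolic loss. Resazurin would flag substantial cell damage, and 0.2% DMSO is modest and accounted for by the vehicle wells. None of these looks likely to mislead us.

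The single dose is harder to defend. A concentration of 100 nM makes sense for the intended kinase targets, but potency there tells us little about the aryl hydrocarbon receptor. SU5416 is a potent agonist and may well register, whereas weaker ligands may need micromolar concentrations. Sunitinib could plausibly fall in that group. Serum binding will lower the free concentration further, especially for sorafenib, and several of these drugs reach micromolar total concentrations in patients. Our reference agonist would respond perfectly throughout, because it shows only that the cells work. It cannot tell us whether we gave enough of each test compound, and anything below threefold never gets a second look.

The confirmation step could also lose a true agonist. CH223191 is ligand-selective, blocking dioxin-like compounds well but some other structural classes poorly. Successful blockade of the reference therefore does not guarantee blockade of a kinase inhibitor. Competition would also become less effective as we raised the test dose, so a genuine response could fail the halving rule.

We would revise the protocol in two ways before booking. First, run a concentration series from roughly 1 nM to 30 µM, as solubility and viability allow, reporting negatives as inactive up to the highest usable concentration. Second, confirm hits by loss of induction in receptor-knockout or knockdown reporter cells, instead of requiring CH223191 blockade. We are confident that the single dose risks false negatives, and moderately concerned that the antagonist rule would add more.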